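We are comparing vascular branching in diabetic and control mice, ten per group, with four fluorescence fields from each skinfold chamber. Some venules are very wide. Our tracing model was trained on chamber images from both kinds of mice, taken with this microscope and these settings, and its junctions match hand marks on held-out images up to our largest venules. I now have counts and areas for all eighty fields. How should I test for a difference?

Automated branch counts are made by reducing vessels to centerlines and finding where the lines meet, so they depend on the model recognizing each vessel as one object. A model brought over from chick membrane and fundus photographs can fail at this in chamber fluorescence. It may break a thick venule into a lattice and mark forks more than once, multiplying the count while length hardly changes. In that situation, the widest vessels need inspecting before any statistics.

Your model learned from your own kind of image, and its junctions already agree with hand marks in the largest venules. That concern does not apply, so proceed with the ordinary comparison.

For each mouse, add the junctions from its four fields and divide by their combined area. Fields from one animal are not independent, so your sample size is ten per group. Plot those densities, check for strong skew, and apply Welch's t-test. Give the difference in means with a 95 percent confidence interval, and state which vessel classes were counted.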